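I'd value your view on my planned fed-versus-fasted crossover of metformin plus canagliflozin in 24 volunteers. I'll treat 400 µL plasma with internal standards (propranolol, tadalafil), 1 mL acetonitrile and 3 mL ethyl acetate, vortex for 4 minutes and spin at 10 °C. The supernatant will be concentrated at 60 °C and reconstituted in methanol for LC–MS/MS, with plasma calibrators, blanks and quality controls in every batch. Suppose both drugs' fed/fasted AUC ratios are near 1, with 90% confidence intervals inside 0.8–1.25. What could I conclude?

Each volunteer is their own control, so stable differences in clearance or extraction recovery should cancel. What the periods don't share is the meal, and I wonder about that because lipid-rich plasma can alter recovery or ionization in ways that propranolol and tadalafil may not track.

Could that manufacture your result? It would have to oppose a real food effect by about the right amount, for two drugs of very different polarity, each measured against a different internal standard. Post-meal lipaemia also lasts only several hours, while much of the AUC, particularly canagliflozin's, accumulates afterwards. Erratic interference would tend to widen the intervals and make equivalence harder to reach. I don't find that a plausible explanation.

Food could still delay or lower the peaks without changing the areas, so Cmax and Tmax need their own comparisons. On total exposure, you could conclude that fed and fasted dosing are equivalent by the standard criterion: the test meal has no meaningful effect on the extent of absorption of either metformin or canagliflozin.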